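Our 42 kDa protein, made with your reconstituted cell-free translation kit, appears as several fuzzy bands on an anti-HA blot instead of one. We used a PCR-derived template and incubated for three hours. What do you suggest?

The likeliest cause is incomplete products from a faulty template or stalled ribosomes. First, run a sample with and without RNase A (0.1 mg/mL, 15 minutes at 37 °C), alongside a no-template reaction to identify antibody background. Then use the band positions to choose a fix.

1. Bands that shift with RNase are peptidyl-tRNA, which adds roughly 15 to 25 kDa. Confirm that your PCR product includes an in-frame stop codon followed by the downstream sequence specified in the manual, and that release factors were added if supplied separately.

2. Bands below 42 kDa suggest truncation if HA is N-terminal, or internal initiation if it is C-terminal. Use a high-fidelity polymerase, verify a single PCR product and clean it up without RNase. If they persist, recode internal start sites or stall-prone stretches such as consecutive prolines.

3. Larger, RNase-resistant bands suggest aggregation or disulfides. Use fresh 50 mM DTT and heat at 70 °C for ten minutes, or 37 °C for a membrane protein. Load only 1 to 2 µL of reaction, since excess salt and protein blur bands. If they remain, missing or inactive release factors may be allowing stop codon readthrough during the long incubation. This does not happen in every system, so check whether the sizes fit the sequence beyond your stop (about 0.11 kDa per codon) and whether fresh release factors remove the bands.

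For the next run, compare one, two and three hours, as incomplete products can accumulate when substrates run low, and include the kit's positive control. If that is clean and your bands persist, switch to a sequence-verified plasmid and try 30 °C.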